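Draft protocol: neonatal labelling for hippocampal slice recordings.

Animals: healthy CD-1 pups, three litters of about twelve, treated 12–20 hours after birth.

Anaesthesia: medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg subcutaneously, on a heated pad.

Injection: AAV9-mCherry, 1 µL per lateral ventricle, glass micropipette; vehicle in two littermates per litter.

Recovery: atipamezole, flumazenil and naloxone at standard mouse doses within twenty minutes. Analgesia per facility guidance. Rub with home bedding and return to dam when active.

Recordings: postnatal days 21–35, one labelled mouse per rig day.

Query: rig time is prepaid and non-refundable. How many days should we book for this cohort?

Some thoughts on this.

The usual arithmetic gives 36 pups, less six vehicle controls, so about 30 labelled mice before modest losses. Postnatal days 21 to 35 span only fifteen days, though, so litters born together could fill at most fifteen. With that surplus, booking the whole window looks safe.

What could leave the rig empty anyway? The injection volume is ordinary, AAV9 should label hippocampus well by three weeks, and CD-1 dams are generally tolerant mothers, so those risks seem small. The anaesthetic concerns me much more, because these are adult doses going into animals less than a day old.

Fentanyl, midazolam and medetomidine together depress breathing and circulation, and newborns have immature respiratory control and depend heavily on heart rate for cardiac output. Prompt reversal sounds reassuring, but all three drugs rely on liver metabolism that is poorly developed at birth. Naloxone and flumazenil are short acting, so the sedatives could well outlast them. A pup could become active, go back to the dam, and then slip into sedation again, breathing poorly and failing to suckle. The heated pad and bedding rub would not prevent that. Because every pup gets the same mixture, losses could involve whole litters, which your surplus would not cover.

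I cannot put a reliable figure on mortality, but heavy delayed loss seems plausible enough that I would not stake prepaid time on this draft. I would agree a change with your vet to brief isoflurane or hypothermia anaesthesia, both established at this age, and then hold off paying until you have counted feeding, growing pups three days after injection.

So book no days yet. After that count, book one day per roughly 1.2 surviving virus-injected pups, up to fifteen days if the litters share a birthday. With the anaesthetic changed, I expect you to fill all fifteen.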